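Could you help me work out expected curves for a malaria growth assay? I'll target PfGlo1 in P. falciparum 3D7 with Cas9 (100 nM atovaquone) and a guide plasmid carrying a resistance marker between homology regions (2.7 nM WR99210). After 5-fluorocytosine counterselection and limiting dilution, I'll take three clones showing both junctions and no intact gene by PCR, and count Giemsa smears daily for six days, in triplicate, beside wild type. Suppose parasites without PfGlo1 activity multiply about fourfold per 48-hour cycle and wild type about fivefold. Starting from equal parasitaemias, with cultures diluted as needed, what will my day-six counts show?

Six days gives us three cycles, so wild type expands 5³, or 125-fold, and the knockout 4³, or 64-fold.

Could our clones be hiding a working copy? Cas9 editing is usually built around cells that repair breaks by end joining. Plasmodium lacks the classical pathway, but we supply a homology donor, which suits it, and haploid blood stages have no second allele. A duplication could survive selection, but an intact copy should still amplify with primers inside the gene. With both junctions present and no intact gene in three clones, that is unlikely.

Smear counting also assumes comparable stages, since parasitaemia jumps at reinvasion. A stage offset could distort individual days, so we start with synchronised rings in drug-free medium and compare whole cycles.

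We should therefore see the knockouts at about half of wild type on day six, after correcting for dilution. From 0.5%, cumulative parasitaemias on days two, four and six would be roughly 2.5, 12.5 and 62.5% for wild type, against 2, 8 and 32% for the clones. Actual smears will read lower because we keep splitting, so we multiply by the accumulated dilution factors. On a log plot, we draw two gently diverging staircases.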